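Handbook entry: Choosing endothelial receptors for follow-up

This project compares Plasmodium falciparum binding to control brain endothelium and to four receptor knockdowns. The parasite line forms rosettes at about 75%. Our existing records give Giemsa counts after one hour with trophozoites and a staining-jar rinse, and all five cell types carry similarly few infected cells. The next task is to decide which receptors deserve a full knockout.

Establish binding to control endothelium before excluding any receptor. Rosettes probably shield infected cells, leaving no signal for a knockdown to reduce.

1. Grow monolayers on fibronectin-coated eight-well slides for at least 48 hours, to over 70% confluence. Confirm at least 60% rosetting one cycle ahead, since rings cannot rosette.
2. **Add unpurified, synchronized rings**, so contact precedes rosetting. Purified mature cells aggregate with each other instead of binding. Use 500 µL per well at 5% parasitemia and 1% hematocrit in endothelial medium. Omit heparin, which can block adhesion.
3. Culture overnight at 37°C in 5% CO₂, confirming pigmented trophozoites by smear.
4. **Wash by gravity**, because attachment is weak. Remove the chambers and support the slide face down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes.
5. Fix for one hour in 2% glutaraldehyde, stain with Giemsa and count at least ten preselected fields, since binding is patchy. Pursue knockdowns that reproducibly lower cells per mm².

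Other laboratories report mixed results, so first compare both starting stages here, including binding and nonbinding nonrosetting controls.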